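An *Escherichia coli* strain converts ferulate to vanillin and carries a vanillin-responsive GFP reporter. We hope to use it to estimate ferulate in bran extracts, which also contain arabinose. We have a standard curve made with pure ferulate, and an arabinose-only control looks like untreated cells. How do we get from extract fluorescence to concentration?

Most people would subtract the arabinose control and consult the curve. But write fluorescence as background plus gain times precursor response. Without ferulate, that response is zero, so the control cannot reveal whether arabinose, which never becomes the ligand, raises the gain through uptake or metabolism.

Measure cells with neither compound, unsaturating ferulate (A), arabinose (B) and both. Subtracting backgrounds and dividing leaves the ratio of gains:

E = (F_AB − F_B)/(F_A − F_none).

This pair may not interact. If E departs from 1 beyond biological replicate scatter, match the standards' arabinose to the extracts.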